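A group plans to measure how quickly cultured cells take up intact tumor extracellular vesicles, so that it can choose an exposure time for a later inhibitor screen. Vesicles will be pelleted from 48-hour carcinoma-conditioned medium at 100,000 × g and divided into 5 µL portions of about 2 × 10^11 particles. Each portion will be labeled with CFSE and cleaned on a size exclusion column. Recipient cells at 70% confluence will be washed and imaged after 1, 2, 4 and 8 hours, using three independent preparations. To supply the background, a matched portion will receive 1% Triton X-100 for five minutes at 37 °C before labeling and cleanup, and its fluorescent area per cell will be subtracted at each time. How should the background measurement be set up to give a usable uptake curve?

What must this background contain? It should retain the signal from free dye and contaminating protein while losing that from intact vesicles. If vesicles survive the detergent, subtraction removes real uptake.

Is 1% Triton enough? It is customary, but these portions are very concentrated. I assume 100 nm vesicles and 0.65 nm² per lipid. Two leaflets then hold 2 × 4π × 50²/0.65 ≈ 10^5 lipids, so a portion contains 2 × 10^11 × 10^5 = 2 × 10^16 molecules, or about 33 nmol after dividing by Avogadro's number. Triton at 10 g/L and 625 g/mol is 16 mM, which supplies 80 nmol in 5 µL. That is 80/33 ≈ 2.4 detergent molecules per lipid.

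Does that settle it? No. Dissolving ordinary bilayers takes roughly this ratio, and membranes rich in cholesterol and sphingolipids can need more. With threefold less lipid, lysis might be complete, while with threefold more it would probably be partial. Incomplete lysis is therefore a real risk, and longer incubation cannot supply missing detergent.

What would give a margin? Lysing in 100 µL at 1% supplies 100/5 = 20 times more Triton, for a ratio near 20 × 2.4 = 48. That remains generous with several times more lipid.

Would the extra detergent harm the cells? It amounts to 1 µL of neat Triton, or 0.1% in an assumed 1 mL of medium if none were removed, enough to permeabilize them. A column that resolves vesicles from the much smaller micelles should remove most of it, but I cannot assume it removes enough.

Could a dye-only blank do instead? It would miss labeled protein aggregates that pellet and elute with the vesicles, so the lysed sample remains useful, although Triton may disperse some aggregates too.

I would dilute both portions to 100 µL, with 1% final Triton in the background portion only, then label, clean and dose them identically by volume. I expect a low background and a rising net curve, with moderate confidence. Before the time course, I would confirm that particle counts after cleanup collapse and fall no further with more detergent, and that a detergent-only column eluate leaves cells intact for eight hours.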